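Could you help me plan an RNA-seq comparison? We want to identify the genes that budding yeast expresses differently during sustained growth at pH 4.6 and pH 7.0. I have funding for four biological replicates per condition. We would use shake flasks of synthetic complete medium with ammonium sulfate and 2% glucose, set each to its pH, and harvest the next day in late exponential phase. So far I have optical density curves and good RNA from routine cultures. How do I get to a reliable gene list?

Your gene list depends first on the medium. Ammonium use will acidify both groups. Heavy buffering would confound pH with growth inhibition, since even about 35 mM citrate-phosphate greatly prolongs lag at pH 7. Urea alone raises pH and can slow growth considerably.

1. Give both groups 2.5 g/L ammonium sulfate and 2.5 g/L urea, which largely offset each other's drift and support normal growth. Add 20 g/L glucose, your supplements and 1.7 g/L yeast nitrogen base without amino acids or ammonium sulfate.
2. Buffer both lightly. Use 9.4 mM disodium phosphate with 5.3 mM citric acid for pH 4.6, and 16.5 mM with 1.8 mM for pH 7.0. Adjust with either stock and filter, since urea is heat-sensitive.
3. Few strains have been checked, so pilot yours against unbuffered medium for lag, growth rate and final density. Measure starting, midpoint and harvest pH, allowing up to half a unit of decline.
4. Harvest at matched densities, balance the groups across extraction batches, and report differential expression against the measured pH values.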